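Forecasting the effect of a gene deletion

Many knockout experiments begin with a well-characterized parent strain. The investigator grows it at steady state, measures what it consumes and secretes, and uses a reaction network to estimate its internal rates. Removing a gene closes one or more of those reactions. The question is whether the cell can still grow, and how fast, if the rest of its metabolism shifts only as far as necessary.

Internal fluxes are inferred from mass balances, in which they always appear multiplied by stoichiometric coefficients. Tripling an equation's coefficients therefore cuts its flux to a third. Any objective summing fluxes inherits this arbitrary choice, so linear or quadratic MOMA may declare one deletion both viable and lethal in equivalent networks.

Metabolite production is free of that choice, and the MiMBl method keeps it as steady as possible. With reversible steps divided into nonnegative directions throughout the network S and parent fluxes w, let tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Find the bounded steady state, with deleted reactions at zero, that minimizes Σₘ|tₘ(v) − tₘ(w)| over all intracellular compounds, cofactors among them. Choose between tied states by the least Σ|vᵢ − wᵢ|/|wᵢ|, omitting zero denominators, and read growth from biomass formation.

A sound result withstands consistent rescaling and contains no artificial two-way flux. Examine the range of growth at the optimum and across plausible parent distributions. Predictive accuracy has had little testing, so compare forecasts with mutants of known growth.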